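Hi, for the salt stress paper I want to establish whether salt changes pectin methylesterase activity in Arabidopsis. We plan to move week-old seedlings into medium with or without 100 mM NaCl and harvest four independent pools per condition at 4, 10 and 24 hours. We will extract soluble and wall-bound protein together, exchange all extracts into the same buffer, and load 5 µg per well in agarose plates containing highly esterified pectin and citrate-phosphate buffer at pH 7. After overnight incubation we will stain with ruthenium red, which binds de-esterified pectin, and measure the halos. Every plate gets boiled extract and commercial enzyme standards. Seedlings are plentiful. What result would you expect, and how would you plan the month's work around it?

The natural expectation is that salt stress alters pectin methylesterase activity and the halos change accordingly. Whether they can depends on which effects survive extraction.

Changes in enzyme abundance should survive. However, plant pectin methylesterases are known to respond directly to cations, which alter their binding to charged pectin, and 100 mM NaCl is within the range where this matters. Wall pH and reversible inhibitor binding also regulate them. Pooling soluble and bound protein, exchanging the buffer and assaying at pH 7 removes or resets much of this control. Identical halos could therefore mean either that salt does nothing or that it changes activity substantially, but only within the wall.

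Nothing in the design separates those readings. Boiled extract excludes nonenzymatic staining, the standards establish the responsive range, and buffer exchange rules out salt carryover, so those concerns can be dropped. Four pools and three harvest times cover variability and timing reasonably well, but every sample loses its ionic environment in the same way.

The expectation, held with moderate confidence, is little or no halo difference, particularly at four hours, although altered enzyme production could appear later. The month should not depend on that comparison being positive.

The first week should go to one complete time course, with each pool split between protein extraction and immediate enzyme inactivation for wall preparation. Measuring methanol released by saponification, relative to uronic acid, gives the degree of methylesterification reached in the living seedling. Alongside the planned plates, untreated extract should be assayed with and without 100 mM NaCl. That comparison is best made by methanol release in a dilute buffer, since citrate-phosphate usually contributes considerable sodium and salt can enlarge halos simply by easing diffusion.

The remaining weeks should go to wall analysis and independent repeats. Lower esterification, unchanged halos and stimulation by added salt would together support activation in place, although altered pectin deposition could contribute. The paper should rest on the wall measurements and direct salt test, with the halos reported as extractable enzyme capacity.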